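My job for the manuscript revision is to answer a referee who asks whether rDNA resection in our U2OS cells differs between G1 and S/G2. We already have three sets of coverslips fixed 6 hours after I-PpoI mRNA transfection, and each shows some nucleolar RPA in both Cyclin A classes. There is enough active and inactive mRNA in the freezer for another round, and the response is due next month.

Images like ours arise after hours of nuclease exposure, possibly with repeated recutting. S/G2 cells resect within 2 hours and G1 cells join from about 4, so our coverslips probably understate the difference, however well they agree. I will collect 0, 1, 2, 4 and 6 hours, confirm similar early γH2AX in both classes, and threshold RPA against inactive enzyme. Then I will plot positive damaged cells over all damaged cells per class. The 1- and 2-hour samples should answer the referee, and I will describe late G1 signal separately.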